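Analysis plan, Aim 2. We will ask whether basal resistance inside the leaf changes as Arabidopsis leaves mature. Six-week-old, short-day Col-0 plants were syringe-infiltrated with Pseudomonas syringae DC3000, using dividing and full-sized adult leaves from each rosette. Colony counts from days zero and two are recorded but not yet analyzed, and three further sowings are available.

DC3000 counts alone cannot establish equal resistance, because this strain can hide an age difference, probably through coronatine suppressing salicylic acid defenses. Each remaining sowing will therefore receive an existing coronatine-deficient mutant, our primary comparison, alongside its parent.

For each strain, we will estimate young minus mature mean log₁₀ CFU/cm² at 48 hours after infiltration, with a confidence interval, and test the age × strain interaction. A positive difference confined to the mutant will indicate mature-leaf resistance that DC3000 overcomes. Because findings vary among laboratories, a pilot will check for masking here.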